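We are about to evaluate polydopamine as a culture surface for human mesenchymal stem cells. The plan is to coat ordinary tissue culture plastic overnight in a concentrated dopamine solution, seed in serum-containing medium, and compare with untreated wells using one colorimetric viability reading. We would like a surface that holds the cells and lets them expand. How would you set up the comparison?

The usual approach treats one viability reading as a verdict on growth, but here that verdict changes with the hour. Heavy polydopamine alone strengthens attachment while slowing division. The signal stays above the uncoated control for about 12 hours, suggesting better growth, and is below it at 24–72 hours, suggesting toxicity. The later gap comes from fewer cells, each about as active as before. Results vary from lab to lab, so establish the pattern in yours.

1. Prepare uncoated, heavily coated and lightly coated wells. For the light coating, move toward the bottom of 0.1–2 mg/ml dopamine or 0.5–24 hours, where you can expect little change in signal. If you need a heavy layer, add a separate group with collagen grafted on, which can raise the signal. Don't rely on serum to do that job.
2. Seed all the 96-well plates together, at no more than about 4,000 cells per well, and fewer for longer runs.
3. Read at about 6, 24 and 72 hours. Subtract each surface's cell-free blank and divide by the uncoated value from the same time.
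4. Estimate cell number from DNA content at each time. Divide corrected signal by that number to get activity per cell.
5. Exclude artifacts by exposing the reagent and its colored product to cell-free coatings, and by repeating with an ATP assay.
6. Compare the late values. When signal and number are both lower, confirm with EdU and a dead-cell stain. When only signal is lower, investigate interference or altered metabolism. When neither is, the deficit doesn't apply to you.
7. Spin inverted plates at 900 g for 10–15 minutes and measure the fraction of cells retained, because a lighter coating may lose the firmer hold.

For expansion, start with the light coating, and reserve the collagen-topped heavy layer for work that needs more grip.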